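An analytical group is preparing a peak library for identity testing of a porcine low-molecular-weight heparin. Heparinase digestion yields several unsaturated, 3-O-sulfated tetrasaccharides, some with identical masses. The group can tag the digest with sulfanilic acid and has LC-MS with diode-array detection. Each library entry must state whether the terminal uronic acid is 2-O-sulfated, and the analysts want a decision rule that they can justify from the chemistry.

Base the rule on Δ4,5 2-O-sulfatase, and corroborate it with the ultraviolet spectrum of untagged material. The justification starts with heparinase, which creates a double bond in the terminal uronic acid and leaves its 2-position either sulfated or free. A useful test must respond differently to those two states.

Δ4,5-Glycuronidase often does not. It spares the sulfated state, but in 3-O-sulfated tetrasaccharides it also spares the free state, perhaps more often than not. Hence cleavage is informative and resistance is ambiguous. The sulfatase, by contrast, can yield a lighter product only if the sulfate was there.

To obtain that product, withhold some digest from tagging and dilute 100 µL of the tagged remainder three- to fivefold in 5 mM sodium phosphate, pH 7.0. Allow 20 milliunits of sulfatase, unaccompanied, to act for 24 hours at room temperature. An untreated aliquot supplies the baseline, and a known 2-O-sulfated tetrasaccharide ideally verifies activity.

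Three consequences follow for the LC-MS traces, read at 265 nm. First, the product weighs 79.96 Da less, giving an adduct-corrected m/z drop of 79.96 divided by the charge. Second, it forms before injection, so its retention must differ from the parent's, unlike an in-source fragment. Third, the tag is conserved, so area lost should reappear, often in an existing peak. Matching those changes across fractions with unequal isomer proportions identifies the pairs. A leftover portion may be a coeluting isomer, and an unchanged peak is probably in the free state.

The double bond provides independent evidence, because its maximum near 232 nm lies about 2 nm lower when the sulfate is present. Since the tag also absorbs, use the withheld material, measured exactly like references for each state.

Concordant results earn a library assignment, and anything else stays tentative. Glycuronidase cleavage of another aliquot strengthens a free-state call, but cannot be required after desulfation. The rule addresses only this position and excludes saturated ends. Because many underlying structures were inferred, confirm important new entries by NMR or authentic standards.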